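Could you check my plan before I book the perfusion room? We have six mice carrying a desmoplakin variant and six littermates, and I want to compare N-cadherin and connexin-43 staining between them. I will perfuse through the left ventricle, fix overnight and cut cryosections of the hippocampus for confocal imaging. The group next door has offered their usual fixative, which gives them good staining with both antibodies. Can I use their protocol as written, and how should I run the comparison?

Yes, use it as written. If it is the common glyoxal and acetic acid mixture, the time to worry is when you stain heart muscle. There the acid can wipe out most of the junctional contrast, and the strong recipe shrinks the fibers, so one starts with plain 3% glyoxal in PBS. You are sectioning hippocampus, and acidified glyoxal works well in brain. The heart is only your route for perfusion.

1. Prepare the fixative from their sheet. For 100 mL of the usual 9% glyoxal/8% acetic acid recipe, use 22.5 mL of 40% glyoxal and 8 mL of glacial acetic acid. Follow their diluent and pH adjustment, bring it to volume and record the pH. Work in a fume hood.
2. Under terminal anesthesia, flush out the blood and perfuse with fixative. Alternate genotypes so that any drift during the session affects both groups.
3. Remove the brains and immerse them in the same fixative overnight at 4°C, keeping the time equal across animals.
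4. Wash, then cryoprotect in 15% and 30% sucrose until the tissue sinks. Freeze it and cut matched levels of hippocampus at one thickness.
5. Permeabilize, block and stain with your neighbors' buffers and antibody dilutions. Put both genotypes in every batch, along with a section that receives no primary antibody.
6. Image at fixed settings and a consistent depth, avoiding saturated pixels. Draw intensity profiles across stained structures and divide peaks by valleys to confirm that you have usable contrast.
7. Measure the same hippocampal layers with the genotypes concealed. Average the sections within each mouse, and compare six animals with six.

The protocol already works for these antibodies, and your tissue gives you no reason to remove the acid or spend animals on a fixative screen.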